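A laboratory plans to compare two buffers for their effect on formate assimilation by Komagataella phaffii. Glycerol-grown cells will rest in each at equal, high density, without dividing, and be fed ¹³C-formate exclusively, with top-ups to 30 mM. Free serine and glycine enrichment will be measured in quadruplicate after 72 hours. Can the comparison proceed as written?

The treatments are judged by what remains long after they begin, so the result mixes initial effect with subsequent loss. Pooled stem cell screens suffer similarly: cells that differentiate most strongly are gradually outgrown, and late sampling misses the best factors.

Here the dwindling population is labelled molecules. Assimilation will be understated, and a buffer that promotes it early might be rejected. On formate alone, resting cells lose serine and glycine label by the third day even though feeding continues. Starvation, followed by dilution with carbon from existing biomass, is the probable cause.

Reschedule the comparison for about 24 hours, with unlabelled controls in both buffers. Check formate use at each top-up, and if it falls sharply in either buffer, harvest both then.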